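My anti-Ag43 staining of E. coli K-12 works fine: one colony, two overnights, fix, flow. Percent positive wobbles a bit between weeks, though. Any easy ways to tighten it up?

The easiest gain is to stop relying on one colony. Ag43 is phase variable, so each colony starts from an ON or OFF cell and carries that bias through your overnights, with chance switching on top. Some wobble is expected even with perfect staining.

For a steady percentage, grow one culture, freeze single-use glycerol aliquots, and inoculate straight from those without streaking. Keep the dilution, medium, growth time and harvest OD fixed so that the number of generations matches. If colony variation matters to your question, run three to six colonies separately each week and report the spread.

Ag43-positive cells also clump and settle, so vortex immediately before sampling the culture and again before acquisition. Pipetting from the top of a standing tube enriches for OFF cells, and a singlet gate preferentially discards ON ones. Stain the same number of cells each time, with the same antibody lot and fixation time.

To see where any remaining variation comes from, stain an aliquot of one fixed reference batch in every run, ideally alongside a flu deletion strain to set the gate. If the reference holds steady while your samples move, you're seeing real switching.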